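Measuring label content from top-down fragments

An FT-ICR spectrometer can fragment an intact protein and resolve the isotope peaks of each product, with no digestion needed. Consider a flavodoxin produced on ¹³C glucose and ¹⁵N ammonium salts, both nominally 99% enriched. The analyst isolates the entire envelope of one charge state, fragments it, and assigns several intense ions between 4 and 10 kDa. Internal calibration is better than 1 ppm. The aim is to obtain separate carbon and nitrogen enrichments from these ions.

The calculated masses must be as accurate as the measured ones. Changing only the abundances in MATLAB's isotopicdist can, near full enrichment, displace peaks by over 5 ppm at peptide size and over 15 ppm at protein size. The software then contributes far more error than the spectrometer. These sizes rest on limited evidence, so test your own calculation and apply no fixed correction.

Generate each fragment's pattern with a direct centroid calculator such as emass. Run it first at 100% enrichment. The result should lie well within 1 ppm of the fragment's unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

Next, search a grid of both enrichments, refining to 0.1 percentage point. Scale both patterns to a maximum of 100, pair peaks within 1 ppm, and give unmatched simulated peaks an observed intensity of zero. Minimize RMSE = √mean[(simulated − observed)²], looking for a compact minimum below about 10. Keep the tolerance tight, because the two isotope shifts differ by only 6.3 mDa and matching at 2–5 ppm lets wrong combinations fit well.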